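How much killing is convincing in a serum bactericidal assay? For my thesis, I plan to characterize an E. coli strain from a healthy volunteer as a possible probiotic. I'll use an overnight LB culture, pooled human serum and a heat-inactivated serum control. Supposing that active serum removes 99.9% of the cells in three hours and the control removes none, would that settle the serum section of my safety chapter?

It would show that serum kills your strain after LB, but no depth of killing in that culture can clear it. Nissle 1917 is also highly susceptible after LB. Raise it in M9 glucose instead and its numbers climb dozens of times over within three hours in serum. It resists when tested straight from mono-colonized mouse feces, too. Your heat-inactivated control cannot reveal this, because it uses the same LB cells.

Add a culture in M9 with 0.5% glucose and 1 mM thiamine, and give both media 24 hours at 37 °C on a shaker. After a PBS wash, bring the cells to 2 × 10⁷ per mL and combine 25 µL with 75 µL of serum. Count colonies immediately and after three unshaken hours at 37 °C, recording increases as well as losses.

Carry Nissle through both media too. If its result fails to flip, examine your serum, inoculum and medium before interpreting any killing. If your strain survives from either flask, call it potentially serum resistant in your chapter.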